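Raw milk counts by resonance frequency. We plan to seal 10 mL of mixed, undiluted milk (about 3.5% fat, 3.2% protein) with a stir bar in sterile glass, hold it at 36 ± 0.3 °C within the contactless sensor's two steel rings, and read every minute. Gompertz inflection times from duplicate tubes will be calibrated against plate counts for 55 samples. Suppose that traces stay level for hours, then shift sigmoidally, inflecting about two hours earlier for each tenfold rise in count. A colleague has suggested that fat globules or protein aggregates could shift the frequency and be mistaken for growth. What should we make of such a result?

A contactless sensor of this kind responds to the electrical properties of the tube's contents. Bacteria change these by converting lactose and other weakly conducting nutrients into ions, with a measurable shift appearing once the population is large. Smaller inocula take longer to reach that point. Two hours per tenfold difference implies a doubling time of about 36 minutes, which is plausible for milk flora at 36 °C.

Fat and protein do affect conductivity and permittivity, so the colleague's mechanism exists. To mimic this result, however, they would have to remain quiet for hours and then change on a schedule set by the initial bacterial count. Warming and fat melting occur early, stirring limits creaming, and differences in composition mainly alter the baseline or amplitude, to which inflection time is fairly insensitive. Casein may aggregate and release minerals later as the milk acidifies, but that is itself a consequence of growth. It could reshape the curve somewhat, and the calibration in milk would absorb any consistent effect.

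Differences in flora and in lag after refrigeration are a more realistic source of error. An extra hour of lag would lower the estimate by about half a log, adding scatter without erasing a trend spanning several logs.

The result should be read as a growth signal that supports estimating initial counts from inflection time. The regression against log plate count can be used within the calibrated range, with prediction intervals from the 55 samples. Nothing described calls for removing fat or diluting the milk.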